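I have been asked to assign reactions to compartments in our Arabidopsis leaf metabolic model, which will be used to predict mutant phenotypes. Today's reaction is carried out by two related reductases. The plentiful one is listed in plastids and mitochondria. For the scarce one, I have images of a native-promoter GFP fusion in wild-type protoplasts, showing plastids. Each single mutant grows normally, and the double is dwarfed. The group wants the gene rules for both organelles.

Most people would copy the imaged locations into the model, perhaps after turning up the laser to be sure. That would make the mitochondrial reaction depend on one gene. But a scarce protein can remain undetectable in a compartment while its abundant, redundant paralog is present, even with more sensitive imaging. Our mutants suggest redundancy, so I could end up predicting the loss of a reaction that actually continues. Above all, I need to see the scarce enzyme in cells lacking the plentiful one.

First, I will verify the plentiful enzyme's single knockout. The dwarfed double would be harder to interpret.

Second, I will transfect the existing fusion into knockout and wild-type protoplasts in parallel. This is the decisive comparison, since the promoter stays the same.

Third, I will put a UBIQUITIN10-driven version into wild type to ask whether abundance limits detection.

Fourth, I will stain mitochondria, use the tagged plentiful enzyme as a positive control, and set thresholds from dye-only cells of each genotype.

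Fifth, about 24 hours after transfection, I will image with matched settings, exposing for faint mitochondria. I will score single optical sections, because projections can fake overlap, and record the fraction of positive cells per preparation.

If both the knockout and the strong promoter reveal mitochondria, I will let either gene support that reaction, noting the conditions and leaving wild-type capacity unspecified. If only overexpression does, the assignment stays doubtful because of possible mistargeting. If neither does, I will provisionally keep plastids alone.

Before releasing the rules, I will check the scarce enzyme's transcript for induction in the knockout and seek wild-type organelle proteomics or compartment-specific complementation. A dark stable line would exclude nothing. This approach rests on qualitative evidence from one gene pair, with no known mechanism, so I would confirm a new location with a second knockout allele.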